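Read hastily, a blank MYO7A stain says that high-dose cisplatin has killed the hair cells in cultured mouse inner ear. Actually, the cells remain while this marker fades, probably because protein synthesis stalls. Their bundles and nuclei give them away.

My other reading concerns sensory neurons given a heavy dose of a gene vector. Some lose their usual counterstain, possibly through overexpression, and drop out of the tally, making delivery look poorer. Both treatments change how recognisable a cell is.

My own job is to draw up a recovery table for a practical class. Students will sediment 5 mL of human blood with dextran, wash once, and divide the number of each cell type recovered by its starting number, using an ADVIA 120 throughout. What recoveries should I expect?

That division assumes that a cell looks the same before and after treatment. If its marker weakens, it will be booked as lost. Dextran sedimentation is my treatment and myeloperoxidase my marker, and neutrophils release it even with gentle handling. On this analyser some then enter the monocyte gate, so neutrophil recovery will read low and monocyte recovery high, conceivably above 100%. I cannot predict the size.

I will keep the starting whole-blood differential, but take the final total from the unaffected baso channel, which measures nuclei. Students will classify 400 cells on a stained cytospin and multiply those fractions by the total recovered. For a precise monocyte figure, I will use flow cytometry with lineage markers.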